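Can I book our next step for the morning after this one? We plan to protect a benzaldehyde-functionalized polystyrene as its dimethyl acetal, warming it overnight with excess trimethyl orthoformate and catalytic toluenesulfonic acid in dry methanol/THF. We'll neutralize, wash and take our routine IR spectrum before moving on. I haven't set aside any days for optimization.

Aldehyde resin, acid and a reactive dehydrant do make me pause, because an agent added to remove water can also transform the substrate. That hurts when the substrate is needed for something else. In loading ω-amino acids onto indole aldehyde resin in acetic acid/methanol, orthoformate gives roughly a third of the loading achieved with 3 Å sieves, possibly because it consumes amine or makes the acetal.

In your case, however, the acetal is the product. Orthoformate, methanol and an acid catalyst are the textbook conditions for making it, and there is no imine formation to compete with. Keep your reagents, take the usual spectrum, and book the next morning.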